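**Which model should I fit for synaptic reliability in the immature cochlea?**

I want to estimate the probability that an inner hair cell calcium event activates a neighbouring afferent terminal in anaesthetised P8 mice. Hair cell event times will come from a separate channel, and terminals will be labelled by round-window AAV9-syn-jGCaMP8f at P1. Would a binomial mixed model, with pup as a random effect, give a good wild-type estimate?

Each success in your data requires both a terminal response and a fluorescence change that passes detection. Your model cannot separate those steps. That matters because your labelling yields approximately a tenth as many detected transients as transgenic GCaMP6, an imprecise ratio drawn across mouse lines. The cause remains uncertain, but any missed responses would be fitted as synaptic failures.

Save the virus for spotting near-abolished activity against controls injected the same way. Collect these recordings in Snap25-GCaMP6s pups, then fit your model and report the probability of a detectable response.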